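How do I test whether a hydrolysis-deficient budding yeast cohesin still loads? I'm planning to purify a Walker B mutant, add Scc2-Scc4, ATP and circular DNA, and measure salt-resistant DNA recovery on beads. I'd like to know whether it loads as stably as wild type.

Most people would wash in cold high salt and count what remains, but that may include an intermediate. Fission yeast cohesin with loader and ADP·BeF₃ forms one that encircles DNA and survives those washes. An hour at 32°C in high salt removes it, while ATP-loaded cohesin stays.

Check whether that separation carries over to your species and mutant. Wash mutant and wild-type ATP reactions, then compare retention immediately, after 60 minutes in high salt at 32°C, and after an equal wait on ice. Require the mutant to survive warming alongside wild type before calling it stably loaded.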